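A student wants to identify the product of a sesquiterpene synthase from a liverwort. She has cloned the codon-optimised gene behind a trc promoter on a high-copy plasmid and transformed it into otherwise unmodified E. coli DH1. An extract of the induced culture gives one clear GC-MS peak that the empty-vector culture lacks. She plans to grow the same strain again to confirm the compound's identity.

**When would this construct call for a redesign?**

When an introduced mevalonate pathway supplies farnesyl diphosphate (FPP), trc can provide too little synthase. Leftover FPP then inhibits mevalonate kinase. There, start with the synthase under T7 in a DE3 host and express the pathway moderately.

**Does that apply here?**

No. Unmodified DH1 has only its native MEP pathway, with a modest FPP supply and no mevalonate kinase to inhibit.

**What should she do?**

She should regrow the strain as planned and compare the peak's retention time and spectrum with an authentic standard.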